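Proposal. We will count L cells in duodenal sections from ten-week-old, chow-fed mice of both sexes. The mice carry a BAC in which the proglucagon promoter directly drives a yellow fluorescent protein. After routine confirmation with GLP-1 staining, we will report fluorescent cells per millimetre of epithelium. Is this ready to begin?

Review. I paused at the use of one transgene to identify a cell type, since overlooked lineages can share a label and be mistaken for the target. BAC proglucagon-Cre with a permanent reporter has that problem. It marks hormone-negative mesenchyme in villus cores, and calls for vimentin and α-smooth muscle actin alongside GLP-1, with full scoring of the lamina propria.

That labelling probably records earlier Cre expression in the cells or their ancestors. Your fluorescent protein is driven directly, so it reports current promoter activity, and this kind of reporter shows no mesenchymal labelling. You also draw no conclusion about recombination. Go ahead with the GLP-1 confirmation and epithelial counts as proposed.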